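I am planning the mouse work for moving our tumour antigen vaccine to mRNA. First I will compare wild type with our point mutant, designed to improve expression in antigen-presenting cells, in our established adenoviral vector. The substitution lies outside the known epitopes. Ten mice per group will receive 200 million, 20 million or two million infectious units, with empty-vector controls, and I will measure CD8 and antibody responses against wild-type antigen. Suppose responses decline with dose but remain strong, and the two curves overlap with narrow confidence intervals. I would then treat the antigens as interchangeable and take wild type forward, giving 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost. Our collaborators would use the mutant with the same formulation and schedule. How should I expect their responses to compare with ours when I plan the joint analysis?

Overlapping curves would be good evidence that the two antigens perform alike in adenovirus. Because responses fall with dose, a ceiling is unlikely to be hiding a difference, and the narrow intervals make poor precision an unlikely explanation too. The substitution spares the known epitopes and both groups are tested against wild-type antigen, so the readout is fair. Empty-vector controls account for background responses to the virus.

What those controls cannot show is how the virus shapes the route to immunity. An adenoviral vector provides its own innate stimulation and drives sustained antigen production in many cells, including muscle and stromal cells. Dendritic cells can collect that protein and cross-present it, so their own expression of the antigen may contribute little. Lowering the dose reduces the number of transduced cells while leaving that route available. You could therefore get a clean dose response without ever making the outcome depend on the property your mutation was designed to improve.

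Lipid nanoparticles change those conditions. They reach draining lymph nodes, transfect antigen-presenting cells directly and provoke a different kind of inflammation, while the mRNA supplies a shorter pulse of protein. Cross-presentation still occurs, but at 1.5 µg the amount made inside each presenting cell could well be limiting. An advantage that was invisible in adenovirus could then appear, most plausibly in the CD8 response. With wild type used only in your laboratory and the mutant only in theirs, you could not separate that advantage from differences in mice, injection or assays. Pooling would give an average that might describe neither vaccine.

I would expect their responses to match or exceed yours, with little confidence about the size of any gap, since the mutation may simply not work. Plan the joint analysis with the antigens as separate treatments. Before committing to wild type, compare both mRNAs side by side in one laboratory, using the intended dose, formulation and schedule, and let that result determine whether they are interchangeable.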